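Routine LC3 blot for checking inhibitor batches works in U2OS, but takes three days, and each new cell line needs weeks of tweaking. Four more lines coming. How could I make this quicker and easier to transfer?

I'd keep batch testing in U2OS, since a good batch needs proving only once, and use one fixed, faster blot for the new lines.

1. Seed 12-well plates to reach about 70% confluence, and refresh the medium before treatment to steady the baseline.
2. Treat for two to three hours with vehicle, 250 nM Torin 1, 100 nM bafilomycin A1, or both. Add your inhibitor to the relevant conditions, with old and new batches side by side.
3. Lyse directly in about 100 µl of hot Laemmli buffer and sonicate briefly, which avoids optimising extraction.
4. Run a precast 4–20% gel and rapid-transfer to 0.2 µm PVDF, which retains LC3 well.
5. Incubate with primary for two hours at room temperature and secondary for one, then normalise LC3-II to total protein.

That takes one day from treatment. Check it once against your current method, then give each new line a single pilot with two loadings and 50, 100 and 200 nM bafilomycin, choosing a dose on the plateau. Include a trusted batch at your dose and time before setting pass criteria. Where basal autophagy is high, an active mTOR inhibitor may lower LC3-II by speeding its clearance, so check that bafilomycin prevents any fall before tweaking further. Frozen aliquots of U2OS control lysate on every gel will separate blotting problems from cell differences.

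If these are mTOR inhibitors, phospho-S6 or phospho-4E-BP1 by in-cell western is quicker and usually transfers more easily. For dozens of samples a week, consider a GFP-LC3-RFP flow reporter, although making each line takes several weeks.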